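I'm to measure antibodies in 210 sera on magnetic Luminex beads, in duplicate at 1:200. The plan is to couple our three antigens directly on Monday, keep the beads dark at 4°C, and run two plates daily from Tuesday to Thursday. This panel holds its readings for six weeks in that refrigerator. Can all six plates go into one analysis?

The last plate gets an older reagent than the first. Prepared proteins can go on changing in storage, which would turn run order into an apparent difference between donors. With coupled beads, signals can move either way, probably through antigen instability. For a long project, particularly with biotinylated antigens, I'd freeze single-run aliquots at −80°C on coupling day, since they tolerate one thaw.

That problem takes a susceptible protein and weeks of waiting, though. My beads will be three days old at most, far inside this panel's known life. I'll refrigerate them as planned, run the normal plate controls, and analyse all six plates together.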